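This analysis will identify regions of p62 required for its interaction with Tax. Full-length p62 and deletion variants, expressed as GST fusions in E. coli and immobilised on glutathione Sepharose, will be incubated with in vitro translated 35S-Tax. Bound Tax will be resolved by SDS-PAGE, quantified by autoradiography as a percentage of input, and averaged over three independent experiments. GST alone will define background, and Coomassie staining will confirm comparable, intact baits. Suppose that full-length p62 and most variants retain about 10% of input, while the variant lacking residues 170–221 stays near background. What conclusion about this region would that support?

The comparison depends on what else changes when those 52 residues are removed. Each bait meets the same labelled Tax, so labelling efficiency cancels in the percentage of input, and GST alone accounts for sticking to the tag and beads. Bait amount and degradation would not cancel, but your Coomassie check covers them. Explaining a fall from 10% to background would take a severalfold shortage, which you would see.

Folding also need not cancel, since an intact band can be misfolded protein. However, residues 170–221 lie in a largely disordered stretch beyond the ZZ domain, away from the folded PB1 and UBA domains. Their removal is unlikely to collapse the protein, and binding by most other variants shows that the interaction tolerates deletions. A local effect on spacing or a neighbouring motif remains possible, but that would still make the region necessary in this construct.

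Finally, Tax arrives in translation lysate, which could supply a bridging protein. The lysate is common to all reactions, so it does not undermine the difference between baits, although it limits a claim of direct contact.

You could conclude that p62 residues 170–221 are required for detectable Tax binding in this pull-down, and are the likeliest location of a binding determinant. The result would not yet show that they are sufficient, contact Tax directly or are required in cells. To extend it, test whether a GST fusion of that region captures purified Tax.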